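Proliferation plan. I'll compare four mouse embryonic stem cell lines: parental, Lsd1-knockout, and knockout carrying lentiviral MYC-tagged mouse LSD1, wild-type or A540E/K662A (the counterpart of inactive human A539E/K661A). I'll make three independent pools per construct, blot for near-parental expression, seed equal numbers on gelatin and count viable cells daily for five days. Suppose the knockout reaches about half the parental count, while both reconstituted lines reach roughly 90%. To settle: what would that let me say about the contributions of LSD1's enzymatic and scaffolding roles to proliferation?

The knockout removes both the demethylase and the protein that helps hold complexes such as CoREST-HDAC together. The mutant puts back the protein without appreciable catalysis, so comparing the two reconstituted lines isolates what the enzyme activity adds. Recovery with wild-type LSD1 also ties the growth defect to loss of LSD1, and shows that the tagged construct works.

The inference depends on the mutant really being inactive, since a leaky enzyme could rescue growth and pass for a scaffold. That would be a fair worry with the lysine substitution alone, which can retain activity on nucleosomes. The double substitution is the more stringent version, however, and the mouse positions correspond to the human ones. At near-parental expression, there is also no large excess of protein to turn trace activity into a useful amount. Residual catalysis is therefore an unlikely explanation for a rescue as good as wild type's.

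Three independent pools per construct average over integration sites, and both constructs share the same tag, delivery and knockout background. Their common 10% shortfall cannot be assigned to missing catalysis, because the active enzyme shows it too. It is also small, amounting to roughly 0.15 of a doubling over five days, against one full doubling lost by the knockout.

Going from 50% to 90% means that each construct recovers about four-fifths of the deficit in cell number. A small enzymatic contribution could lie within the variation between pools, and viable counts reflect division and survival together, but neither changes the main reading.

I could say that LSD1 is needed for normal proliferation of these cells, and that its demethylase activity is largely dispensable for this under my culture conditions. The requirement is mainly for a non-catalytic function of the protein, consistent with its scaffolding role.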